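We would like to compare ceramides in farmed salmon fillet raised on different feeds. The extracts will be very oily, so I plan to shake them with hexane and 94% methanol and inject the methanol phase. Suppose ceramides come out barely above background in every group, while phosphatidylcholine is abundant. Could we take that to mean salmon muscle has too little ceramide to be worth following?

You would first need to rule out the cleanup. In mouse pancreas extract partitioned once at 2:1 hexane to methanol, 2% water costs about a quarter of the methanol-layer ceramide signal and 5% costs more than half, relative to anhydrous methanol. The major phospholipids stay mostly in place, so phosphatidylcholine cannot vouch for ceramide. Salmon may behave differently, so test it directly.

Add deuterated ceramide before extracting one fillet sample. Partition equal aliquots at 0%, 2% and your planned 6% water. Measure ceramide, standard and triglyceride in both layers.

If ceramide falls in methanol and rises in hexane, the partition is taking it. If it falls without a gain in hexane, look for handling loss or ion suppression. If it holds steady, the water costs nothing extra. Let the standard correct for losses only if the ceramide-to-standard ratio is constant.

Should too much oil remain at low water, first try larger volumes or repeated partitions, measuring both layers again. Run the feed comparison with the least water that clears enough fat.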